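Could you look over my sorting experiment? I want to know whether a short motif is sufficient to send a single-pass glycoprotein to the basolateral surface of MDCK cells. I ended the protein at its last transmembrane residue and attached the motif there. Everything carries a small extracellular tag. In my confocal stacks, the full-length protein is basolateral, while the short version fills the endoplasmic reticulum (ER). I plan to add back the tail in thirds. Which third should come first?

Try a single residue first. Check whether your cut removed a lysine or arginine just beyond the helix. These residues help seat its cytoplasmic end, and without them a protein can stay in the ER despite carrying a working motif. Adding a third of the tail changes too much to reveal that.

If one is missing, compare four constructs: the bare truncation, motif alone, native basic residue alone, and residue plus motif. The last is essential because ER exit may require both. Rescue only there suggests that the junction masked your motif. Include a neutral replacement for the residue to separate charge from spacing.

Keep your tag where it is. Divide background-subtracted basolateral signal by whole-cell signal, and compare with full-length, untargeted and ER-resident references. Confirm ER exit by endoglycosidase H resistance, using PNGase F as the fully deglycosylated control. Claim sorting only if delivery exceeds the untargeted reference.

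The evidence for this effect is partial rescue in one receptor, so treat it as a cheap control. Until it is done, sufficiency remains unresolved.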